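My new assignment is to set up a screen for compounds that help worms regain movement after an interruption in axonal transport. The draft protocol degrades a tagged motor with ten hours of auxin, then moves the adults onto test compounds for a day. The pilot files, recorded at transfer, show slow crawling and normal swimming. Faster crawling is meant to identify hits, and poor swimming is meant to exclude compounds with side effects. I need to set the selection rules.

The usual approach would take transfer as the low point and attribute later declines to the compound, but the depletion itself may still be unfolding. Behaviours can hold up for hours without the motor, and the motor can stay scarce for days. If swimming fails late while crawling rebounds unaided, I could reject harmless compounds and credit useless ones.

First, and above all, I need each behaviour's onset under constant auxin. I will cover about 1 to 24 hours, with starts staggered to give equal ages at scoring. I must use adults, since larvae may fail in a different order, and I cannot guess the order from how strenuous the behaviours are.

Second, I will see which onsets come after hour ten. Those behaviours would naturally look fine in the pilot.

Third, I will measure motor levels following each candidate pulse. I want the briefest exposure that reliably slows crawling, because longer ones may leave little protein recovery.

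Fourth, I will total the time spent short of motor, including time on the screening plates. If that passes swimming's onset, I should be ready for swimming to worsen with vehicle alone.

Fifth, I will score both behaviours at transfer and after 24 and 48 hours against age-matched, undepleted worms. That tells me whether each is unaffected, recovering, persistently impaired or delayed in onset.

Sixth, I will test tagged worms with and without TIR1, giving neither auxin. A deficit with TIR1 suggests leakage and might reveal a behaviour vulnerable to long, partial depletion.

Then I can write the rules. Hits must outperform pulsed, vehicle-treated worms at the same hour, and I will judge side effects in undepleted animals. Lingering swimming trouble could simply reflect insufficient motor, so I won't label it permanent. Evidence for late decline across different targets is thin, and quick protein return would make it less likely. These preliminary runs will show whether it applies to ours.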